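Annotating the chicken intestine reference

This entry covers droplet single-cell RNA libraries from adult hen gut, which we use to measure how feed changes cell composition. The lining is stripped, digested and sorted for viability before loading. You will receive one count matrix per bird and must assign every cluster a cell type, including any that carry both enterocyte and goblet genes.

1. Treat mixed clusters as suspected doublets. Attached neighbors can survive sorting and push estimated rates toward 30%, which loading charts do not capture.
2. Cluster birds individually and score cell cycle. Keep clusters with distinctive proliferation genes, since dividing cells also have high counts.
3. Look for UMI and gene counts above both parents and no unique markers, because a pair adds RNA without adding a program.
4. See whether DoubletFinder calls concentrate there. Use a 20% expected rate to allow for attachment, pN = 0.25 and a pK sweep per bird.
5. Average the two parents' mean normalized profiles to imitate a pair. Look for a correlation of 0.99 or more with the cluster's mean. Compare each parent too, since related cells correlate anyway.
6. Remove clusters meeting every criterion in steps 3 to 5, recording them as putative doublets. Merge and repeat at 10% to catch rarer ones.
7. Stain sections before naming an intermediate, because these cutoffs are working choices and real intermediates remain possible.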